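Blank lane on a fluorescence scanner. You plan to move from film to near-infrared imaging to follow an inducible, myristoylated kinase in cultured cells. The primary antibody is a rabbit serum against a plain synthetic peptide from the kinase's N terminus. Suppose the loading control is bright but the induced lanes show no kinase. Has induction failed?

The immunogen lacked the lipid that this kinase carries. With short malarial calpain fusions, acylation dependent on Gly2 hides intact protein from an N-terminal peptide serum, even after denaturation. Your serum may differ, but it is at risk, and no scanner can detect an antibody that has not bound. Express wild-type and nonmyristoylatable G2A kinase with C-terminal YFP, and probe both with anti-GFP and the serum. A clearly lower serum-to-tag ratio for wild type means the serum undercounts it. Judge induction by the full-length anti-GFP band.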